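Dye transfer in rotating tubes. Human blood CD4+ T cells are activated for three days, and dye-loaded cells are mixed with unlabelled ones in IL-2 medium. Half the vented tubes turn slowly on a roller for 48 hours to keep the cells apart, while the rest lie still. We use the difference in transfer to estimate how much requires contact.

1. Match donor, tube, volume and density, so that only motion differs.
2. Stain CD25 and ICAM-1 at 0 and 48 hours. Expect both to be lower after rolling, because gentle agitation can reduce activation despite IL-2.
3. Calculate log2(rolled/still) per donor from median intensities of all live singlets, since dimmed cells may remain positive. Results vary between labs, so verify the drop on our roller.
4. If values are negative, attribute reduced transfer jointly to motion, contact and activation. Block LFA-1 in stationary tubes to test contact separately.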